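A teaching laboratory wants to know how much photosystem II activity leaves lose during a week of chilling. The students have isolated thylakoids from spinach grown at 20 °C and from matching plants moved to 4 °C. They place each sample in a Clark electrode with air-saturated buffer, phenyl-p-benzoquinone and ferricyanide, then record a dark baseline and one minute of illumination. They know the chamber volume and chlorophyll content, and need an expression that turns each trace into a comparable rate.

Start with the oxygen balance in the sealed chamber. Let P be production by photosystem II, U be light-driven uptake, and D be the background drift. The dark slope is D, and the light slope is P − U + D. Subtracting the first from the second leaves P − U, which represents production only when U is small.

In pine thylakoids, U is substantial even with artificial acceptors, and it grows with cold acclimation. Those samples need nitrogen purging to zero oxygen before and just after they enter the chamber.

These thylakoids, however, come from spinach. It lacks that strong uptake, so purging makes little difference, and the ordinary corrected slope is a good estimate of P.

Take the early linear slope in nmol/mL/min and subtract the dark slope. Multiplying by the volume gives nmol per minute, and multiplying by 60 gives nmol per hour. Since nmol/µg equals µmol/mg, the rate in µmol O₂ per mg chlorophyll per hour is:

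Rate = corrected slope × volume (mL) × 60 ÷ chlorophyll (µg).

The students can compare their existing traces this way.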